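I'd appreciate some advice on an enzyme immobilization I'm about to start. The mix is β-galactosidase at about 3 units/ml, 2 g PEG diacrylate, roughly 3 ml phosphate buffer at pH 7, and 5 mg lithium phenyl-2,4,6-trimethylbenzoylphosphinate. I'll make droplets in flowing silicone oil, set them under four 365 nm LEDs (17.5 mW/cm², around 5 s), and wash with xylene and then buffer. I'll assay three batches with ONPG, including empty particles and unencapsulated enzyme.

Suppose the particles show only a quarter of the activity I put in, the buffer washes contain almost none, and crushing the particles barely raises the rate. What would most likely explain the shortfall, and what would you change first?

Your initiator splits into radicals that crosslink roughly 40% PEG diacrylate into a mesh tight enough to retain β-galactosidase while admitting ONPG. Those radicals can also attack the protein, and acrylates can react with its thiols. At 3 units/ml of purified enzyme, there is very little protein to share that damage.

Low activity could mean that enzyme escaped, that substrate reaches it too slowly, or that it was inactivated. The nearly inactive washes argue against leakage of working enzyme. Crushing shortens the diffusion path, so it should have raised the rate substantially if transport were the main limit. Assuming you recovered most of the particles, inactivation is the best explanation.

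I would suspect the radical cure first. The light alone delivers only about 0.09 J/cm² at a wavelength that protein barely absorbs. Xylene could contribute, although it is poorly soluble in water and mainly meets the particle surface, while the radicals form throughout each droplet.

My first change would be to add a sacrificial protein, such as roughly 1–5 mg/ml BSA, and then reduce the initiator or exposure to the minimum that gives firm particles. To locate the loss, assay the uncured mix after its usual standing time, a crushed gel cured without oil or xylene, and the same gel washed with xylene before crushing. The step with the largest drop is the one to optimise.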